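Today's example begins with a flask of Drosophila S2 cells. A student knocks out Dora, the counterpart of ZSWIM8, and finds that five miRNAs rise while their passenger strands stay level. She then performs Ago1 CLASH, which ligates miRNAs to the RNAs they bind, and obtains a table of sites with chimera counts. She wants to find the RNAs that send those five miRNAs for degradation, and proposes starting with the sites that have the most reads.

Should we let her go ahead? Think about when that plan causes trouble. In mammalian data, most chimeras come from ordinary targets, and real triggers can lie almost anywhere in the count table. There we would accept chimeras as evidence of binding, filter for a perfect seed and extensive 3′ pairing, require conservation of both segments, and rank by the binding energy of the miRNA's 3′ region alone.

But her flask holds cultured fly cells, where triggers often are the most abundant chimeras. Flies can also sometimes dispense with extensive 3′ pairing, so strict mammalian filters could discard the very site she wants.

So yes, she should sort each miRNA's sites by count and take the top few. She should knock down each transcript, look for a rise in the miRNA without a rise in its passenger, and confirm hits by deleting the endogenous site with and without Dora. Experience with ranking differs among laboratories, so have her check where any known fly triggers fall in her table.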